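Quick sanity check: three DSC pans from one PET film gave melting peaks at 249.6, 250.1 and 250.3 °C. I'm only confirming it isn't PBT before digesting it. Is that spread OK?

Yes, that's fine. A 0.7 °C spread is ordinary scatter between pans, and a melting peak at 250 °C is right for PET. PBT melts at about 225 °C, far outside your range, so there's no need for more runs.

Since you have the traces, it's worth getting crystallinity from the first heating, because that largely decides how well the film digests. Subtract the magnitude of any cold crystallisation enthalpy from the melting enthalpy and divide by 140 J/g.

- Below about 10%, the film should digest readily, so go ahead as planned.
- Above about 20%, expect slow, partial digestion. Melting it and quenching in ice water will fix that if you need high conversion.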